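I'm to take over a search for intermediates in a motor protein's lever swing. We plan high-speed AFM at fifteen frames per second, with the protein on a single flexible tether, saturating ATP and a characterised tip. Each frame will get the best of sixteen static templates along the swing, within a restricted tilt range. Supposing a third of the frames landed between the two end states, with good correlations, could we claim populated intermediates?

What bothers me is that we would be declaring one source of variation absent without testing it: the object is assumed to hold still during each readout. Variation with no proper place in a model gets charged to something else. Cattle geneticists face this with DNA-based breeding predictions, which probably carry noise from pedigree and genotype errors. Fixing that noise at zero should swell the genetic variance and weaken the estimated correlation with the trait.

For us, the excluded variation is motion between scan lines, and it would be charged to lever position and tilt. A ragged end-state outline could match a middle template best, even with our tip and tilt constraints. So I couldn't claim intermediates. A two-state protein might give that histogram too.

I'll render end states line by line, with jitter standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, tuned to span our frames' raggedness. If rocking makes matching invent intermediates, they should appear there, though with saturating ATP I must separately exclude mid-frame lever swings, which pose jitter doesn't model and which could fool a trained network too. For the real analysis, I'll train a classifier and denoiser on a million or more jittered images of all states, with clean targets, and merge states confused on held-out trajectories. I'll check that the network attends to the lever, assign each frame's state, and leave orientation until last, fitting only that state to the denoised image.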